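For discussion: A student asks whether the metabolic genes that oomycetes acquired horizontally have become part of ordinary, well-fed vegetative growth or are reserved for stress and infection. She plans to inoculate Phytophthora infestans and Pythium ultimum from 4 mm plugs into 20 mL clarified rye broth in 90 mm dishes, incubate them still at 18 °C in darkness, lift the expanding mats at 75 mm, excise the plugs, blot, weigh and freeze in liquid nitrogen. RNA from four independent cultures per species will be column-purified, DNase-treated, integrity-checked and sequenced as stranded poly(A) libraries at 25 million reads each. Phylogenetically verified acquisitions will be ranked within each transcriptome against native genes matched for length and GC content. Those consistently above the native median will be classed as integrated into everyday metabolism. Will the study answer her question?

Her inference depends on the mats being well fed when she freezes them, so it helps to compare supply with demand. Twenty milliliters in a 90 mm dish is about 3 mm deep, and a 75 mm mat covers roughly 70% of it. As a rough estimate, 50 to 100 mg of dry mycelium would contain 3 to 6 mg of nitrogen, plausibly much of what clarified rye broth makes readily available. Sugar may last if the recipe includes sucrose, but free amino acids may not.

Transport makes this worse. Small nutrients diffuse through 3 mm in a few hours, but need roughly a week to travel 3 cm inward from the uncolonized rim. In still broth, the margin can keep expanding while the interior goes hungry. Excising the plug removes very little of that older tissue. Pythium should reach the target in a few days, whereas Phytophthora may need a week or more and begin sporulating, so equal diameters do not ensure equal nutrition.

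This matters because many acquired genes encode transporters and enzymes for scavenging nutrients. A gene induced only by starvation could exceed the native median in a whole mat and be classed as everyday metabolism, consistently across all four cultures.

The other concerns are weaker. Twenty-five million reads is ample for placing genes around the median, and matching length and GC content handles the main technical biases. Acquired nuclear genes produce polyadenylated transcripts regardless of their ancestry, so library selection should not exclude them. She also needs no infection sample to show that a gene is active during well-fed growth, although low expression alone would not show that it is reserved for stress.

I think there is a substantial risk that the study would mistake hunger responses for routine metabolism, though the extent of depletion is uncertain. I would make one change: harvest much smaller mats, roughly 25 to 30 mm across, from regularly renewed broth, last replaced several hours before freezing.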